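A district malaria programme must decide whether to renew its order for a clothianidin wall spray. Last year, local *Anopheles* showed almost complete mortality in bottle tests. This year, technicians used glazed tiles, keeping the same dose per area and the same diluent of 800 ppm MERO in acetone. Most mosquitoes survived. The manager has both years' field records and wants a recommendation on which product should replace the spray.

**1. Do these records justify changing products?**

They do not. Matching dose per area roughly works for insecticides in plain acetone, but those requiring MERO can be around 10–200 times weaker on tiles. This recipe could leave nearly all susceptible mosquitoes alive, so the change of surface could explain the entire decline.

**2. Would repeating the test with more MERO settle the matter?**

That alone would fall short. Clothianidin responds far more strongly to MERO on tiles than in bottles, but even at 2000 ppm, expect roughly a tenfold gap. The evidence for these sizes is narrow, so the programme needs its own calibration.

**3. What should happen before the order is decided?**

Staff should retest in standard bottles with a susceptible reference colony and base the recommendation on that. To keep using tiles, they should first fix MERO, starting at 2000 ppm with MERO-only controls. They should then expose susceptible mosquitoes to fivefold dilutions from 500 to about 0.006 mg/m² and provisionally screen at twice the dose that kills 99.9%.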